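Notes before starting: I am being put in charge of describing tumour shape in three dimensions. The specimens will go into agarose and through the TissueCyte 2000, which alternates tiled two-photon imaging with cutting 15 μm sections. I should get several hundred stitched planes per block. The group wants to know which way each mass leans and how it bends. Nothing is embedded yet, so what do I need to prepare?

I need a position reference inside the block. On this instrument, agarose-embedded tumours give planes that match their neighbours to about 20 μm, yet finish up to a few hundred microns sideways of where they began. I would read that as lean. Registering tissue to tissue won't help, because it cannot tell a real slope from a displaced image. Spheres can, since every slice through one has the same lateral centre.

First I'll cast fluorescent agarose beads, about 90 μm in diameter, all round the specimen and through the full depth. Each will span several sections, and I want a few hundred per plane.

Next I'll segment them in every stitched plane and fit radially symmetric profiles, recording each centre and its uncertainty σ and discarding bad fits. I'll link nearest neighbours in consecutive planes, retaining beads present in at least two physical sections.

Then I'll estimate all the plane offsets d at once. Bead b, seen in planes i and j, gives r = (x_bi − x_bj) − (d_i − d_j). I minimise Σr²/(σ_bi² + σ_bj²) with one plane pinned at zero. I must repeat this for y, because one axis can be steady while the other moves.

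The decision comes from plotting the offsets, with uncertainties, against depth and comparing the sides of the block. If all are negligible for the precision we need, I'll use that stack unchanged. If regions disagree, no single shift will do, and I'll look for rotation, deformation or faulty stitching. If they move together, I'll subtract the offsets and see whether beads reserved from the fit now stand straight.

That test cannot reveal a bias common to every bead, or tissue moving inside the agarose, so any lean I report needs an independent reference too. And since one good run doesn't vouch for the next, I'll order enough beads for every block.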